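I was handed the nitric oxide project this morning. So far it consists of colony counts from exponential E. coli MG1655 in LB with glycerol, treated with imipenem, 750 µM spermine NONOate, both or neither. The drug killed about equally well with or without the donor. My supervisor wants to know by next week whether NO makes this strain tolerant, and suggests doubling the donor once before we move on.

I should change the medium before touching the dose. Imipenem killing seems to need proton motive force, and cells in LB can apparently keep enough of it through fermentation or other electron acceptors while NO blocks their oxidases.

I'll grow and treat exponential cultures in our broth and in minimal salts with 0.4% glucose, matching density, aeration and doses. Each gets the existing four arms, plus about 50 µM CCCP with and without imipenem. That uncoupler tells me whether draining the membrane's energy can protect here at all. Imipenem must kill well in both media, and neither donor nor CCCP should kill alone.

Survival is final CFU divided by initial CFU, and protection is log10(combined survival / drug-only survival).

After 15 minutes of NO, I'll read 1 µM DiSC3(5) in buffer with amino acids or glucose to match, against untreated and depolarized references. Brighter means more depolarized.

Greater depolarization and protection in glucose would mean medium-dependent tolerance. If only CCCP protects, I'll examine dose, donor decay and detoxification. I'll log growth too, since arrest could contribute.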